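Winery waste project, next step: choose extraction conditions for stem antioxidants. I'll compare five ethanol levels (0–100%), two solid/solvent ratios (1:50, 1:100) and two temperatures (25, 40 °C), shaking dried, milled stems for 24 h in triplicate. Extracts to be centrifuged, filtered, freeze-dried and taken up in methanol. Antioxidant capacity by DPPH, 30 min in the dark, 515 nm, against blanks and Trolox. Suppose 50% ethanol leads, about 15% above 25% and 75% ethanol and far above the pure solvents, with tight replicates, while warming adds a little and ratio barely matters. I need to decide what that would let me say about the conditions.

That result would support 50% ethanol as the best of the tested solvents for extracting antioxidant capacity from these stems, as measured by DPPH. Use 1:50 to save solvent, and 40 °C if the small gain is worth the heating cost.

The pattern makes chemical sense. Water swells the dried tissue, while ethanol helps release and dissolve the phenolics, so mixtures outperform either pure solvent. Tight replicates make a 15% lead credible, and the weak effect of ratio suggests that solvent volume is not limiting at 1:50.

Would a different radical pick different conditions? Assays weight individual compounds differently, so a reversal would need these extracts to differ substantially in the kinds of antioxidant they contain. All come from the same stems, and the aqueous ethanol extracts should be dominated by broadly similar flavanols and tannins, which respond in the common assays. Absolute Trolox equivalents and the size of the lead could shift, but the choice is unlikely to. Proceed with 50% ethanol, and name DPPH when reporting the values.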